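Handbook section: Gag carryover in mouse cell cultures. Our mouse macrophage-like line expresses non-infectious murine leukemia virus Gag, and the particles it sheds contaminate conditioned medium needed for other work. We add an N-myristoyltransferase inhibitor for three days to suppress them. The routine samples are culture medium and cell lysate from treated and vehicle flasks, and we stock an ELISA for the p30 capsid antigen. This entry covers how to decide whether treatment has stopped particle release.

Base the decision on pelleted Gag. The ELISA counts soluble and particle-associated antigen alike, and Gag that cannot assemble may still leave the cell. With HIV-1 Gag in macrophage-like cells, supernatant antigen can roughly triple while particles become undetectable. That rough guide rests on one engineered line, and soluble release is inferred, so check how mouse virus Gag behaves as follows.

1. Choose a dose that reduces incorporation of a clickable myristate analog without reducing viability. Dying cells also release Gag, and even doubling a tolerated dose can be toxic.
2. Clear the medium at 3,000 g for 10 minutes to remove debris. Keep an aliquot for ELISA and label the result "total supernatant p30", since it includes both forms.
3. Pellet the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C. This is the essential step, because particles cross the cushion while soluble Gag stays above it.
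4. Blot equal proportions of each pellet for Gag, alongside the lysates. Loading by ELISA value would distort the comparison between flasks.
5. Divide treated by matched vehicle for total, pelleted and cellular Gag. Higher total, lower pelleted and steady cellular Gag point to blocked assembly with soluble release. ELISA and lysate alone would make a successful treatment look like improved budding.
6. If the pellet is empty, spike a treated sample with vehicle supernatant and spin it. A restored band shows that particles would have been recovered.
7. Treat vehicle supernatant with 1% NP-40 before spinning to test whether pelleting depends on membranes. Use proteasome inhibition on treated cells to test whether degradation explains the loss.
8. Image the cells for loss of Gag clusters, and assay the layer above the cushion to confirm soluble Gag directly.

Medium without detectable particles may still contain plenty of antigen, so tell whoever will use it.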